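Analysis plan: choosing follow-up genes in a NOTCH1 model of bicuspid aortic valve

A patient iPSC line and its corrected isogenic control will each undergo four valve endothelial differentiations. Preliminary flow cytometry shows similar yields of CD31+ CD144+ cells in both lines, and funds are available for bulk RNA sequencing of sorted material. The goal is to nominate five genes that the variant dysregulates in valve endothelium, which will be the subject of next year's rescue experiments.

Similar CD31+ CD144+ yields can conceal different proportions of endocardial and vascular cells. Bulk expression is approximately (1 − f)E + fV, where f is the vascular fraction and E and V are the endocardial and vascular levels. For a hypothetical gene with V = 11E, moving f from 0.1 to 0.3 doubles the signal without any change within either cell type. Such a gene could wrongly make the shortlist. We will therefore compare genotypes within sorted LEPR+ CLDN5− endothelium. NPR3 will not be used for selection, since it is present in chamber endocardium but missing from valves.

1. Both lines will be piloted, as the sort has been demonstrated for only one line and protocol and lacks transcriptome-wide validation. Antibodies must recognize extracellular epitopes on unfixed cells. A live vascular control must stain for CLDN5, because antibodies to its cytoplasmic tail give false negatives.
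2. Cultures will be stained for viability, CD31, CD144, LEPR and CLDN5. Live CD144+ singlets will be divided using fluorescence-minus-one thresholds into LEPR+ CLDN5− endocardial and CLDN5+ vascular samples, with f recorded per batch. If LEPR resolves badly, both lines will be sorted as CD144+ CLDN5−, with LEPR enrichment verified afterwards.
3. Sequencing will require qPCR showing CDH5 in both samples. The endocardial sample must be enriched for LEPR, ADGRG6, ART4 and TMEM108, and depleted of CLDN5, PDGFB, A2M and PREX2. Low NPR3 will not disqualify it. Failure will prompt a search for other surface markers across separate valve, chamber and vascular clusters in human fetal single-cell data.
4. Candidates will be ranked by genotype effect in the endocardial samples. The matched vascular samples will show which effects are shared.

Because valve and chamber cells are collected together and remain fetal-like, the five candidates will be attributed to endocardial-enriched cells pending benchmarking against primary valve cells.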